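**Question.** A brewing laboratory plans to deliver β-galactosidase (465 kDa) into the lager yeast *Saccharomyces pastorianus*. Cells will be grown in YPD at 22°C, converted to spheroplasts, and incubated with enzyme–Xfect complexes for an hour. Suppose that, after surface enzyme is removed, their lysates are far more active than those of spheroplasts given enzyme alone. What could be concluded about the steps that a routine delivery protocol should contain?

**Model answer.** Every sample has had the same barrier removed. A treatment applied throughout an experiment cannot be shown to be necessary by that experiment, but it readily takes the credit when a plausible argument, such as the size of the cargo, supports it.

The result would show that Xfect promotes entry into spheroplasts. It would say nothing about whether the wall prevents entry, and concluding otherwise could burden every future run with extra labor and easily lysed cells. Indeed, intact *S. cerevisiae* and *Candida utilis* acquire about as much of this enzyme through Xfect as their spheroplasts do. How it passes the wall is not understood, so similar behavior in lager yeast is a reasonable suspicion that needs checking.

The laboratory should compare intact cells with spheroplasts from one culture in the same osmotically supported buffer, each with and without peptide, removing surface enzyme before lysis. If activity per cell is similar, the routine protocol should leave the wall on. Effort should then go to buffer and growth phase, since early-log *C. utilis* in salt-free 10 mM MES, pH 6.0, gives well over twice the activity of the standard PBS procedure. The lager strain should be tested in both buffers at early and mid-log, with free enzyme assayed in each buffer to distinguish changes in activity from changes in delivery.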